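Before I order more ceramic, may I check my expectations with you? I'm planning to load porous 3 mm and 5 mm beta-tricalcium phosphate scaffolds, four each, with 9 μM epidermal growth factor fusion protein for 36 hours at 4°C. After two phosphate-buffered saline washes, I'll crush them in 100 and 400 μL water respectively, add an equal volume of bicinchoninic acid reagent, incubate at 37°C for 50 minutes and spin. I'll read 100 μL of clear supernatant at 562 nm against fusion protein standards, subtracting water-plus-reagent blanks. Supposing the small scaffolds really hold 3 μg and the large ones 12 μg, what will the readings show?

Following the protein through, whatever survives the washes stays in the tube on crushing, provided you keep all the fragments. Both sizes then give 30 μg/mL before reagent is added.

Much of that protein may remain on the ceramic and end up in the pellet. However, colour develops before the spin: adsorbed protein still reduces copper, and the purple copper-bicinchoninate complex is soluble, so the signal stays in the supernatant. Crushing opens the pores, leaving only a modest likely shortfall from poor access.

The ceramic is also missing from your blanks. To matter, it would have to mimic or suppress several μg/mL of protein. Calcium phosphate is not a reductant and barely dissolves in alkaline reagent, while the spin removes scattering particles, so I expect little offset. One crushed, uncoated scaffold would confirm that cheaply.

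Both sizes should therefore give about the same absorbance, near that of a 30 μg/mL standard mixed identically. With the micro-format reagent intended for equal-volume mixing, that is roughly a few tenths above blank. Multiplying by the original 0.1 and 0.4 mL returns about 3 and 12 μg, so I would go ahead and order.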